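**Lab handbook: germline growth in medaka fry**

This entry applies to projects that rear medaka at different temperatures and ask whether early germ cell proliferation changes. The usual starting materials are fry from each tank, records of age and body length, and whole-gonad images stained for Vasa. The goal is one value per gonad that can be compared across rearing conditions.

Pilot phospho-histone H3 (pHH3) staining, and accept EdU only after validating it in germ cells themselves. In larval zebrafish, EdU baths can label soma well yet miss a multiplying germline. Reports are mixed, and medaka need their own check.

1. Count control germ cells at successive ages. A period of increase gives you a true positive control, in which zero labeling means an assay has failed.
2. Co-stain fixed fry for Vasa and pHH3, because neither depends on uptake by the living fish.
3. Develop pHH3 with an HRP secondary and fluorescent tyramide to reveal weak signal. Titrate against a no-primary control, then freeze the settings so that batches are comparable.
4. Image whole gonads at intervals no greater than 5 µm to avoid skipping cells.
5. Include nuclei stained throughout, since counting only obvious mitotic figures discards prophase and makes positives seem scarce.
6. Report 100 × positive germ cells / total germ cells at matched stages. Treat this as a relative index, because G2 cells may stain.
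7. Confirm differences with later counts and TUNEL, since numbers also depend on survival.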